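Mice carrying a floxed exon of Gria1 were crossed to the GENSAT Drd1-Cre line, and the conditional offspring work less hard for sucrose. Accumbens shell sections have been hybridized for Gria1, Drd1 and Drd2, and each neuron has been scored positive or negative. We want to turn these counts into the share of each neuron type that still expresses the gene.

Within one type, let r be the share left unaffected. These cells score positive at the Cre-negative rate, c. The rest score at the germline-null rate, b, which can reach about a fifth through stray dots or truncated transcripts. The observed fraction is therefore f = rc + (1 − r)b, giving

r = (f − b) / (c − b).

Neighboring D2 neurons cannot supply c, because this driver can remove the mRNA from most of them too. Evidence for that is limited to one gene, so hybridize all three genotypes together and solve separately for D1 and D2. Selectivity predicts roughly zero and one, respectively.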